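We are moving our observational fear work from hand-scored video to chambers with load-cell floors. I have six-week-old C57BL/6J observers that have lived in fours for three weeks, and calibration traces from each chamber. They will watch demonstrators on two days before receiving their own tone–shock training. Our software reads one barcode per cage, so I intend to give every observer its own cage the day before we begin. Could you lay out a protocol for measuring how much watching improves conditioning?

Identify the mice by ear mark and leave them in their groups. C57BL/6J observers isolated from even 24 hours before observation freeze less, chiefly during their own conditioning. Although short isolation is often used to increase social interest, here it would weaken the learning you want to measure, whichever sensor records it.

1. Set the immobility threshold against hand-scored video.
2. Maintain the existing fours, apart from demonstrators. Your three weeks meets the recommended two to four. Transfer each whole group to a clean cage 24 hours before starting.
3. Assign observers to demonstrators receiving paired stimuli, tones only, or unpaired stimuli. The last condition reveals nonassociative freezing caused by distress. House and prime everyone identically, and pilot the conditioning shock so that freezing stays below ceiling.
4. Prime each observer with five minutes in the chamber and one unsignaled, two-second, 0.5 mA shock.
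5. In the paired condition, let observers watch two demonstrators receive ten pairings, one every 120 seconds, with the shock ending a 30-second tone. Leave waiting cages outside the room, where they cannot learn from distress calls.
6. Put observers back with their usual cagemates overnight, and repeat the observation the next day.
7. Hold each mouse alone in a clean cage for about 15 minutes, then deliver five tone-only trials and five pairings.
8. Export percent freezing as 100 × immobile seconds / scored seconds. Score 30 seconds for tones alone and the 28 preshock seconds for pairings.
9. Treat trials 1–6 as socially acquired fear, since trial 6 is scored before its shock. Your boost is the difference between paired and tone-only observers on trials 7–10.

Steps 2 and 6 matter most, because nobody has established whether isolation before or between sessions does the damage. The evidence is limited to young mice in mixed-sex, mixed-strain cages. To check it in your colony, cross housing with observation and test the interaction.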